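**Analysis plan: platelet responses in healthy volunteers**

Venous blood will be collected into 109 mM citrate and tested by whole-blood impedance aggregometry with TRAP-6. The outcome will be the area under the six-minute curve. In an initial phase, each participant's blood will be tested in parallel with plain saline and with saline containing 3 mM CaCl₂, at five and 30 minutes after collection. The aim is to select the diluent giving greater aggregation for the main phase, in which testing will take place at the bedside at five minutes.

The better diluent for citrated blood depends on the time since collection. Calcium raises TRAP aggregation in rested samples, but its response is about 30% lower at five minutes, when saline's is already complete and apparently higher. Pooling the times, or choosing from rested blood, could therefore select the wrong diluent.

We will calculate saline minus calcium for each participant and report the mean and 95% confidence interval separately at each time. Because evidence for the reversal is limited, this serves as our local check. We will adopt plain saline unless the five-minute comparison favours calcium.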